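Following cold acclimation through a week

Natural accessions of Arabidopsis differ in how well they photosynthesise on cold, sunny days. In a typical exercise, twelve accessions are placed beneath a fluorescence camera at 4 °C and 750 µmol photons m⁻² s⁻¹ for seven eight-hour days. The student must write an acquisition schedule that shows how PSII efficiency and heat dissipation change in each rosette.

The same chilled leaves will receive every saturating pulse. Because cold slows carbon fixation and repair, flash damage may accumulate, and sampling more than hourly can depress photosynthesis considerably while adding under 1% to the daily light.

Plant tolerance should therefore set the schedule, however fast the kinetics. Begin with one measurement every 60 minutes, and limit daytime dark relaxation to about two minutes, as prolonged darkness can itself be stressful. These limits rest on slight evidence. Verify them against rosettes measured only before dawn, and widen the spacing if those keep a higher Fv/Fm.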